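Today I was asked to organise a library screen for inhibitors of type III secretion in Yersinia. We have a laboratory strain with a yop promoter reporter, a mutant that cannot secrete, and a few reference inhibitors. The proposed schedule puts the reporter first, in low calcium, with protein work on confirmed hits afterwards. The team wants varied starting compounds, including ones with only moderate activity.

Whatever the first assay misses is lost for good, so I need to ask what moves this reporter. It responds to blocked secretion through feedback, which seems to require a block of around 70% or more. Compounds in the 30–50% range could read as blanks. A generous cutoff would mostly admit noise, qPCR would share the problem, and growth rescue is an unproven backup. I need a secretion measurement on every compound.

I will begin by titrating the reference inhibitors, making sure one is partial, and plotting each assay against secreted protein on gels. The threshold is poorly established, and a good Z′ against our mutant says nothing about partial inhibition.

For the library, I will use a YopM–β-lactamase fusion strain pregrown in low calcium at 26 °C. Each well of a 384-well plate gets 25 µl of culture and about 50 µM compound. After two hours at 37 °C, I will spin the plates and add 10 µl of supernatant to 10 µl of nitrocefin at 500 µg/ml. Thirty minutes later, I will read absorbance at 490 nm.

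My score will be 1 − (A_compound − A_null)/(A_vehicle − A_null), adjusted for cell density. Replicate scatter will set the cutoff, with about 30% inhibition as the detection goal. An unchanged reporter will not disqualify a repeatable hit.

Next I must rule out toxicity and inhibition of β-lactamase itself. My confirmation gels should cover native translocators as well as effectors, since they can respond differently.

The reporter then becomes useful for sorting. Hits that lower it get retested at 37 °C in high calcium, with feedback off, beside an lcrF deletion to prove that a further drop is visible. If the effect disappears, I will suspect feedback. If it persists, I will suspect an expression effect and check unrelated genes and virulence plasmid copy number.

Last, I will test translocation while watching host cells for damage. I should warn the team that finding translocation-only blockers would take a cell-based primary screen.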